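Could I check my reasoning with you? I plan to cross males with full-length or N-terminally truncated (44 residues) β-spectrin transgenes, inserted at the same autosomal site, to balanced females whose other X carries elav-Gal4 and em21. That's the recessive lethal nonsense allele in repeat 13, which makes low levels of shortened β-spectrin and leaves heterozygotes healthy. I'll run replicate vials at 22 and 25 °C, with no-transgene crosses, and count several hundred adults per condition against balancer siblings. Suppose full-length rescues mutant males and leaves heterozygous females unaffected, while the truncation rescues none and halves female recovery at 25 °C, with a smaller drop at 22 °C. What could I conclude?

The driver travels with em21, so every affected female also makes the shortened fragment. Could that be creating the toxicity? It would have to interact harmfully with your truncation specifically, since it's harmless alone and alongside full-length transgene. But it's scarce, these females have a normal allele, and β-spectrin assembles with α-spectrin, so there's little reason to expect the two shortened forms to poison each other. The stronger effect at 25 °C also fits Gal4 making more transgenic protein.

I'd conclude that the first 44 residues are needed for neuronal β-spectrin to rescue viability, and that the truncated protein is dominantly toxic, probably in a dose-dependent way. Competition with normal β-spectrin is a plausible mechanism.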